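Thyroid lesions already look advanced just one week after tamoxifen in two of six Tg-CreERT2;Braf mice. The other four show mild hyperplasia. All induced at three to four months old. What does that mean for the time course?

Those two mice most likely had disease before you gave tamoxifen. Tg-CreERT2 is known to leak, and with a conditional Braf V600E allele, spontaneous recombination produces focal tumors over the first months of life. One week is very short for advanced lesions, while mild hyperplasia in the other four is about what you would expect. Time since tamoxifen therefore may not equal lesion age, and I wouldn't interpret this as rapid progression.

Three checks should settle it:

- Section thyroids from five or six age-matched mice of the same genotype that have never received tamoxifen. Cut several levels through both lobes, since foci are easily missed. Lesions there confirm induction-independent disease, and PCR for the recombined allele supports it.
- Reexamine the existing slides. Discrete papillary tumors with fibrosis or invasion, against a mildly hyperplastic background, suggest older clones. Uniform change across both lobes would favor a stronger response to induction, so compare dosing records and TSH if you saved serum.
- Check whether the two shared parents or a cage. Higher Cre dosage can increase leak, and contact with dosed mice or their bedding can cause early induction.

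For the next cohort, induce at about four to six weeks, within a narrow age window, to leave less time for spontaneous clones to grow. Keep Cre hemizygous, collect a day zero group, and include separately housed vehicle controls of the same genotype at each time point. Cre-negative controls cannot reveal this problem. Measure TSH and T4 as well, because widespread Braf activation causes hypothyroidism, and the resulting TSH rise drives growth.

If you need older adults, use ultrasound before induction and exclude enlarged or nodular glands by preset criteria, accepting that microscopic foci will be missed. Report all six current mice, flagging the two as possibly having preexisting lesions, and treat later time points from this cohort with the same caution.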